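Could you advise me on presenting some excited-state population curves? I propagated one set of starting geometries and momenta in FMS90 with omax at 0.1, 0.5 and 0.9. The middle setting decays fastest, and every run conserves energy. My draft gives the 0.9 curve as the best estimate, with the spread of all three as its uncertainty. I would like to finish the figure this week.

Build the figure around the 0.5 curve and remove that uncertainty band. Both outer curves are probably slowed by missing spawns.

A new basis function must overlap its parent by more than omax when created, yet overlap each existing function by less than omax after back-propagation. The first demand is hard to meet at 0.9, and the second is hard to meet at 0.1. Either way, transfer can stall without disturbing energy conservation.

Before finishing, add runs at 0.4 and 0.6 from those same starting points, since this recommended interval is only empirical. Should they disagree, tally the successful spawns and the failures under each criterion.

Also inspect csthresh, which can shift populations even more. It should catch the beginning of every coupling peak seen in low-threshold pilots. Confirm that poptospawn is at most 0.01 and that you used the standard Gaussian widths.

In the caption, describe the variation from 0.4 to 0.6 as parameter sensitivity. It does not measure how far you are from the exact dynamics.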